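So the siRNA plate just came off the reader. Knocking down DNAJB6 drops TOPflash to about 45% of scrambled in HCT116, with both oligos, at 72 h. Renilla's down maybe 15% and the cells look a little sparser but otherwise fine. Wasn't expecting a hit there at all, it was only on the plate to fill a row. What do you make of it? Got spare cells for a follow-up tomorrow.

It looks like a real lead. Two oligos agreeing argues against an off-target effect, and a 15% Renilla dip is too small to explain a 55% drop. Even if your 45% is raw firefly, it normalises to about 53%. What's still open is whether this is specific to Wnt or reflects slower growth or poorer firefly folding. DNAJB6 works with HSP70, and firefly is an unstable HSP70 client in the cytoplasm, so the knockdown might lower the light without changing transcription. That's only a possibility, but Renilla can't rule it out because it may depend differently on chaperones.

Tomorrow I'd repeat both oligos and scrambled in triplicate, with these additions:

- Run FOPflash and a constitutive firefly reporter, ideally with the same firefly variant as your TOPflash. If they hold steady while TOPflash falls, the effect is TCF-dependent. If they fall equally, suspect luciferase itself or general transcription.
- Include beta-catenin siRNA, if you have it, to show what strong inhibition looks like.
- Read at 48 and 72 hours, since a drop before the cells thin out argues against a growth effect.
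- Seed parallel wells for DNAJB6 and AXIN2 qPCR. Lower AXIN2 would be your best evidence, because it doesn't depend on luciferase.
- Save lysate to blot for DNAJB6 and beta-catenin.

If cells are limited, prioritise the firefly controls and qPCR. Check which isoforms your oligos target too, as the long form can inhibit Wnt signalling in other cancer cells, the opposite direction to yours. Should it all hold up, rescue with siRNA-resistant DNAJB6 comes next.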